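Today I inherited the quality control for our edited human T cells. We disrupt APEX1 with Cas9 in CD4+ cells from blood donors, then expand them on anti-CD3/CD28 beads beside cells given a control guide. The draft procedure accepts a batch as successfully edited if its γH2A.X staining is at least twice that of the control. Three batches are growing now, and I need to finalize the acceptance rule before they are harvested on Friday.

What would a good batch actually look like? The controls will be cycling hard, which alone makes T cells bright for γH2A.X. APEX1 cuts the backbone at abasic sites, and uncut sites need not trigger break signaling. In proliferating mouse T cells, losing the enzyme lowers the stain while lesions and apoptosis rise. This rule could therefore discard our best batches.

My working prediction is control above knockout. Human cultures are an extrapolation, though, and findings vary between labs, so I must test the direction here.

I will accept batches on sequencing of the target site and loss of APEX1 protein. For each donor, I will stain resting, activated control and activated edited cells, then divide the edited median by the activated control median. I will repeat that within matched division-dye and DNA-content gates to see whether slower cycling explains any gap.

Damage gets its own measurement, using an aldehyde-reactive probe on DNA from divided cells, with annexin V and cleaved caspase-3 for death. Dim cells with abundant lesions and more apoptosis have failed at repair.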